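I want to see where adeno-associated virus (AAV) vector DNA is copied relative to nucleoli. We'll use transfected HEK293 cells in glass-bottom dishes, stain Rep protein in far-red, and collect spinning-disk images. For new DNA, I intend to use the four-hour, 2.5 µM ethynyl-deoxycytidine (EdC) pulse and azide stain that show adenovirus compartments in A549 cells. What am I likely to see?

Along with the genome being studied, you've changed the cell that prepares the label. A small viral genome draws on its host's nucleotide supply, so it can carry a tagged building block only if the host makes that block available. Some lines seem not to, probably because their activating enzymes discriminate against the tag.

Your AAV DNA will depend on whatever HEK293 makes of EdC. I suspect you'll see Rep foci with little click signal, and might take them for storage sites. My grounds are that adenovirus replicates in HEK293 and HER911 without its DNA becoming usefully EdC-labeled. Extending that to AAV is an inference.

For adenovirus in those cells, the solution is 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine, an intercalating probe that succeeds where ordinary tetrazine dyes fail. Try that pair beside EdC before booking long imaging sessions. Pulse with up to 50 µM VdU for four hours, fix, permeabilize and stain Rep, then add fresh 50 µM probe in PBS for four hours at 37°C. Include analog-free dishes, and your A549 preparation as a positive control for EdC. Proceed with whichever label shows clear enrichment in Rep foci over its analog-free control.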